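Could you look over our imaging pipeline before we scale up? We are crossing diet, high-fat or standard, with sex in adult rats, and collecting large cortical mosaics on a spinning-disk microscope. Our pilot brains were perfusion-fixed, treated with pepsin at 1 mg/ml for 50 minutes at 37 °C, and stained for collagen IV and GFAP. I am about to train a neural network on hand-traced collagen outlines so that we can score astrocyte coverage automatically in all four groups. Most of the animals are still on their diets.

Your outlines will come from wherever the collagen antibody produces signal, and in fixed rat brain that often excludes the segments most densely wrapped in GFAP. Your pepsin treatment does not reliably prevent this, even in healthy animals. The network would inherit those omissions and underestimate coverage while agreeing beautifully with your tracings. Unequal omissions could also resemble an effect of diet or sex.

Here is what I would do.

1. Establish a separate vessel label before training anything. It must survive processing, continue through heavy GFAP wrapping, and leave GFAP looking as it does after conventional fixation. I would try a cold-perfused fluorescent dextran–acrylamide cast, which labels almost the whole network in mice. Tomato lectin may reveal under two thirds of it, and fluorescent gelatin can diminish GFAP-positive area. These expectations rest on sparse mouse evidence, so validate your choice in rats against an endothelial stain and conventionally fixed controls.
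2. Annotate and train on the new channel only. Withhold GFAP from both annotators and network, or it will influence which vessels get counted.
3. In pilot rats from all four groups, score the collagen-negative fraction of GFAP-rich and GFAP-poor segments of similar diameter and imaging depth.
4. Measure how far clearly apposed processes lie from the labeled surface, and adopt a single contact distance throughout.
5. Report, per rat, 100 × vessel area within that distance of GFAP / total vessel area, using surface areas for both.
6. Compute the same figure for collagen-positive segments alone. The dropout has only been described qualitatively, so this comparison tells you how much it matters in each group.

Your existing mosaics can support statements about collagen-positive segments, provided the legends acknowledge the gaps. Please don't read those gaps as basement membrane loss. If you also want to claim that endfeet are healthy, save tissue for electron microscopy and isolated-vessel GFAP blots, bearing in mind that blots reflect expression and attachment as well as coverage.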